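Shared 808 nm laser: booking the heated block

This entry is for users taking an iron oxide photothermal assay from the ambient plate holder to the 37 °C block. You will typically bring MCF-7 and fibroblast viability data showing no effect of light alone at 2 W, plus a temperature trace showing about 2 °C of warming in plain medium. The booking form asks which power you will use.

Your trace comes from a probe sampling bulk medium, and your viability data come from cells that started about 15 °C cooler than they will now. Any extra heating at the cell layer could have gone unnoticed in both, so a thermal dose calculated from them can be falsely reassuring.

1. Treat 2 W as harmful on the block, because the acceptable power may be only 20–35% of its ambient value.
2. Book a particle-free session at 37 °C with your final plate, volume and timing, since each can shift the threshold.
3. Test both lines at 0, 0.2, 0.4, 0.6, 0.8 and 1 W. Opening at a tenth makes it likelier that you include a safe setting.
4. Measure metabolism, cell number and death after 24 hours, as staining alone misses absent cells. Normalize to unirradiated wells given equal block time to isolate the light's effect.
5. Enter a power below the first loss in either line, so that later killing can be attributed to the particles. Confirm it in three runs, because the percentages above are only a provisional guide.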